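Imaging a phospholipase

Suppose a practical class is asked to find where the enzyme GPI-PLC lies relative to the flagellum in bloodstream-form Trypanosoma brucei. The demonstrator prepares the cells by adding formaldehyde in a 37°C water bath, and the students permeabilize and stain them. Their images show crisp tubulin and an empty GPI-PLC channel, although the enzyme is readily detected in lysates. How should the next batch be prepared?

Make the cells cold before fixing them. Warm formaldehyde apparently cross-links the variant surface glycoprotein coat over GPI-PLC, forming a barrier that Triton cannot open, even though tubulin still stains.

Add five volumes of ice-cold PBS (pH 7.5, 10 mM glucose, 40 mM sucrose), pellet at 4°C, then wash and resuspend in the same cold buffer. Mix with an equal volume of ice-cold 6% paraformaldehyde and keep at 0°C for 10 minutes. Expect a patchy line along the flagellum, beside the attachment zone, and check its specificity with a null mutant.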